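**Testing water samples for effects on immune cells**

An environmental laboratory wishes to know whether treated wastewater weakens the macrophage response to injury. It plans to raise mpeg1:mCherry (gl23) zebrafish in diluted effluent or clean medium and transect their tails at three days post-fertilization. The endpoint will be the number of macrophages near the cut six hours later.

The customary score is the number of red cells, but this overestimates macrophages because some neutrophils also carry the red label. An effluent that affected only neutrophils could thus appear to affect macrophages.

The remedy is to cross the line to the green neutrophil reporter mpx:GFP (i114) and expose offspring that inherit both. In a normal six-hour wound, about one labeled cell in seven will be a neutrophil bearing both colors.

Collect red and green stacks through the full tail thickness, using siblings with one transgene to set thresholds and check bleed-through. Examine individual slices between the end of the caudal vascular loop and the cut. Sort cells into red-only (R), green-only (G) and double-positive (D), reserving D for a single outline evenly filled by both colors. Overlapping cells are scored separately, and red cells that merely contain green inclusions remain in R.

Record D/(R + G + D) for each water sample and the control. Report neutrophils as G + D, and judge the effluent's effect on macrophages from R.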